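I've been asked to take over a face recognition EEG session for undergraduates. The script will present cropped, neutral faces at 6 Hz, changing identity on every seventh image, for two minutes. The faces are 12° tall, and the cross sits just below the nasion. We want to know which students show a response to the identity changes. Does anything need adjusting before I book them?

The obvious move is to run the script unchanged and test each student's summed identity harmonics at z > 1.64. That would mislead me with faces around 3° tall, where the identity response weakens and often goes undetected in two minutes while the base response stays significant. But ours are 12°, comfortably past the point near 6.7° where detection levels off, and the cross is already in a sensible place. I'll keep the display, run the usual analysis, and repeat any failed recording before interpreting it.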